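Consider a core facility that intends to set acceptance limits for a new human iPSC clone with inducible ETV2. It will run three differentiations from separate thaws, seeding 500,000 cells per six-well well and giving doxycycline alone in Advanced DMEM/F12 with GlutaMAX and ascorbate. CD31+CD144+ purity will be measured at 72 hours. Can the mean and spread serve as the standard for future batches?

The usual complaint, that the replicates are not independent, is met by the separate thaws. The weakness is that all three share conditions taken over from another kind of differentiation. Repetition exposes whatever varies between runs, but an unhelpful ingredient present every time just shifts all the results together.

These conditions belong to small-molecule mesoderm work. With ETV2 alone, the medium gives about 30% purity, against about 80% even in mTeSR. Its insulin, which lowers purity when added to plain medium, is one likely contributor, and better survival of unconverted cells is a possible second. Three runs might agree closely, and the facility would then either discard a good clone or accept mostly unconverted batches as normal.

Limits should be set with nearly confluent cells in plain DMEM/F12, free of insulin, where over 95% is the benchmark, although clones may differ. In each of the three runs, seed 1, 2 and 3 million cells per well. Rinse after 24 hours, and give 1 µg/mL doxycycline in the plain medium, changed daily for three days. Choose the density on both purity and yield, and write the yield limit to allow for harvesting fewer cells than were plated.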